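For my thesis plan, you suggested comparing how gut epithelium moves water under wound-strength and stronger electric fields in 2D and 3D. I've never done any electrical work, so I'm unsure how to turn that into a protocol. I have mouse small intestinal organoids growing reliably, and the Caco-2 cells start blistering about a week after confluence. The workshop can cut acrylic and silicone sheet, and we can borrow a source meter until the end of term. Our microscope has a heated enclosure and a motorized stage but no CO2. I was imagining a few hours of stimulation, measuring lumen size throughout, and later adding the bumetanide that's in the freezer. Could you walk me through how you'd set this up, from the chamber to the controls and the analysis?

I'd build one shallow chamber for both models and start with organoids, whose swelling is easy to follow in brightfield.

- Cut a channel 10 mm wide and 20 mm long in 0.5 mm silicone, clamped between a coverslip and an acrylic lid. Connect each end through a 2% agarose bridge to a saline reservoir holding a large Ag/AgCl electrode.
- Use constant current. Field equals current divided by conductivity and cross-section, so about 0.75 mA gives a wound-like 1 V/cm. Compare 0, 1, 3 and 5 V/cm, verifying with two probe electrodes. Bridges can require tens of volts, so set a voltage limit and switch off before handling.
- Perfuse slowly with HEPES-buffered, low-bicarbonate medium, and check pH and temperature in a cell-free run.
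- Mount organoids in thin Matrigel two or three days after passage, and grow Caco-2 to blistering on coated coverslips. Image every five minutes for one baseline hour and three stimulated hours, taking stacks for blister height.
- Include shams and 10 µM forskolin as a secretion control. Later, pretreat with 10 to 100 µM bumetanide against vehicle.
- Track cells around each blister and infer transport only where they barely move. Field-driven migration can drain kidney blisters that would otherwise swell, and might in Caco-2. If yours migrate, try stalling them with the PI3K inhibitor LY294002, titrating around 25 µM and including drug-treated shams.

Normalize volumes to baseline and compare chamber averages across at least three independent cultures. Remember that the polarities are opposite: forskolin-driven secretion swells organoids but should shrink blisters, which fill by absorption. A field may fill both, however, so shrinkage alone doesn't establish secretion. Prioritize stimulation runs while you have the source meter, and leave detailed analysis until afterwards.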